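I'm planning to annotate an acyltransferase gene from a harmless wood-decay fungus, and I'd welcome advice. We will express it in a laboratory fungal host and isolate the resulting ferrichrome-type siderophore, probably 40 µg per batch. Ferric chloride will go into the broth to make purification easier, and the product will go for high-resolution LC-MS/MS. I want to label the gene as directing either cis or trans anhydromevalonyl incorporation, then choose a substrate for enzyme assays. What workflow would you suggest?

Both decisions depend on the product's geometry, which MS/MS of the ferric form is unlikely to reveal. Keep the iron for purification, then strip it off.

Give a trial share of the aqueous product 30 minutes with 8-hydroxyquinoline at 60 °C, followed by five chloroform washes and C18 HPLC of the aqueous layer. Check the yield, which can't be assumed.

Next, acquire high-resolution fragments of [M+H]⁺ from your ligand, desferrirubin and desferrirhodin without changing settings. The trans signature, shown by desferrirubin, is prominent loss of hydroxyornithine at 130.074 Da. Measure closely enough to exclude acyl plus water at 130.063 Da. Cis desferrirhodin gives little of that signature and chiefly loses 112.052 Da acyl units, which trans compounds can also lose.

Your host might supply chains of its own. The readout isn't established for mixed molecules or isomer mixtures, so a match won't demonstrate exclusive enzyme specificity.

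Given distinct standards and a convincing match, annotate the product provisionally and assay the corresponding substrate first. With anything less, omit geometry from the annotation and pool batches for NMR.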